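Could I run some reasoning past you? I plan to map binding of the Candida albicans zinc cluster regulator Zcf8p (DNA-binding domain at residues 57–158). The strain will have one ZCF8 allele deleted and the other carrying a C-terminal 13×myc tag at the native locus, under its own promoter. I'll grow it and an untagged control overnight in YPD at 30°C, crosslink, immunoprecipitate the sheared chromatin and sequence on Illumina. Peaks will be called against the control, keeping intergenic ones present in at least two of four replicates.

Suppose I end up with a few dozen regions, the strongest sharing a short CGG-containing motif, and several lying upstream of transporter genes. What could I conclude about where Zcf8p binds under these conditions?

The obvious reading is that Zcf8p occupies a small set of promoters and recognizes the CGG-containing motif at its strongest sites. That fits the family, since zinc cluster domains typically contact CGG triplets. Expression from the native promoter makes binding driven by overexpression unlikely, and the tag sits away from the DNA-binding domain.

What could undo it? My main thought is that highly transcribed, open regions can turn up in yeast immunoprecipitations whichever protein is tagged, and an untagged control doesn't always remove them completely. Some transporter genes could well be busy in an overnight culture. But for that to explain your result, the peaks would have to follow transcription rather than sequence. I'd expect broad signal over active gene bodies and tRNA genes, with no reason for the strongest sites to share a motif suited to this protein's family. You have kept reproducible intergenic peaks, and the best of them carry just such a motif. CGG alone is common, so the evidence lies in enrichment of the full motif over other intergenic DNA.

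So the straightforward reading holds. In overnight YPD cultures at 30°C, Zcf8p associates with a few dozen intergenic regions, most likely binding the strongest directly through that motif. Weaker peaks lacking it are less certain, and the downstream transporter genes are good candidates for direct regulation.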